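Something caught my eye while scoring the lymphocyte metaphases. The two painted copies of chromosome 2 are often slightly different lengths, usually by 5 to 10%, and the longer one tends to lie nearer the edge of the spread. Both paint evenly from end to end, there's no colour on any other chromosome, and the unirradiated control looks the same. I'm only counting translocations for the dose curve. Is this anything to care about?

No, that's normal, and it won't affect your dose curve. Homologues often differ by 5 to 10% because they condense slightly differently, and chromosomes near the edge tend to stretch more as the drop spreads and dries. Even painting, no colour elsewhere and the same pattern in your control all fit that explanation.

Keep those cells in the denominator and carry on scoring by colour junctions:

1. Accept spreads that look complete, with both painted centromeres present and the chromosomes clear enough to follow.
2. Score a cell as normal for chromosome 2 when both copies are uniformly painted, with no junctions or extra painted pieces.
3. Count a translocation when a bicoloured chromosome has one centromere, treating a reciprocal pair as one event. Check the centromeres in DAPI so that dicentrics are recorded separately, and handle one-way exchanges the same way at every dose.

The only length difference worth a second look is a conspicuous one with a shifted arm ratio, which can indicate a deletion or an exchange with a very small partner segment. In that cell, look for a painted fragment or a small painted tip on another chromosome.

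There's no need to measure lengths or change your preparation. Your time is better spent on more cells at the control and low doses, where translocations are rarest.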